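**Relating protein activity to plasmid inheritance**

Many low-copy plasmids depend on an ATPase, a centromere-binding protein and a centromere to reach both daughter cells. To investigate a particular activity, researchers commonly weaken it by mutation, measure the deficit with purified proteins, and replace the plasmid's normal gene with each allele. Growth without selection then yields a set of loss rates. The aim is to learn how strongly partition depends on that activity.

Test weakened alleles with the operon on a separate plasmid as well as at its native locus. Genes expressed beside their centromere can maintain a plasmid despite substantial defects, and constitutive expression does not remove this masking. Separation can turn a few-fold increase in loss into one of hundreds-fold or more. Its mechanism remains uncertain, and the evidence is confined to a few mini-F alleles, so compare the layouts directly in any new system.

The test plasmid retains the centromere but lacks partition and killing genes. A compatible low-copy vector supplies the whole operon. Set expression so that wild type gives complete stabilization, even if this requires more protein than normal, and use empty vector to define maximal loss.

With selection for the supplier alone, follow the test-plasmid-bearing fraction F over n generations. Calculate L = 1 − (Fₙ/F₀)^(1/n) and divide each mutant rate by the wild-type rate. Exclude changes in protein abundance, copy number, binding and self-association before assigning a cause.

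The separated layout ranks alleles under sensitized conditions, whereas the native layout shows how much impairment the natural plasmid tolerates.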